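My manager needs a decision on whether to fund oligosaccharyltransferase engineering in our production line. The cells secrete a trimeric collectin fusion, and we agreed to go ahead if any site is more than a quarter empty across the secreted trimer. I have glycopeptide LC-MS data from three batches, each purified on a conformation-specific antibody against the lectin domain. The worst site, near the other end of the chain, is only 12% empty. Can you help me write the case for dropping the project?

Occupancy data like yours arise in stages. Cells release molecules with different sites filled, the column retains those with the shape it recognizes, and the spectrometer sees only what was retained. That selection can hide 20 percentage points or more of vacancy, even at sites remote from the epitope. One possible but unproven reason is that missing glycans go along with folding defects that weaken binding. Your 12% could thus be above 30% in the population you agreed to judge, which would reverse the decision. All three batches share this risk.

Hold the recommendation until you have done this work.

1. Confirm that the criterion covers all secreted trimer. If only the antibody-purified product matters, your present figures already apply.
2. Otherwise, grow at least two independent batches expressing a tagged construct, and divide each supernatant between the antibody column and tag capture.
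3. Separate the tag-captured trimer from monomer and dimer by size exclusion. Inspect it on a native gel, without treating correct size as proof of native structure.
4. Process both samples the same way. Calculate vacancy at each site as unglycosylated signal divided by the sum of glycosylated and unglycosylated signals.
5. Set each site's difference between purifications against its batch variation. Keep the sites separate, because a single one can trigger funding.
6. Apply your 25% threshold to the tag-purified trimer, and mark the route on every chart in the proposal.

You can also test the accounting with trimers from the antibody flow-through. With a captured fraction f, total vacancy should be f × bound vacancy + (1 − f) × unbound vacancy.

If the memo cannot wait, say that the captured fraction passes but that vacancy in total secreted trimer may be much higher. Don't add an assumed correction, because the supporting evidence is sparse and the size and even the direction can depend on the antibody. Both routes also miss anything the cells degrade internally.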